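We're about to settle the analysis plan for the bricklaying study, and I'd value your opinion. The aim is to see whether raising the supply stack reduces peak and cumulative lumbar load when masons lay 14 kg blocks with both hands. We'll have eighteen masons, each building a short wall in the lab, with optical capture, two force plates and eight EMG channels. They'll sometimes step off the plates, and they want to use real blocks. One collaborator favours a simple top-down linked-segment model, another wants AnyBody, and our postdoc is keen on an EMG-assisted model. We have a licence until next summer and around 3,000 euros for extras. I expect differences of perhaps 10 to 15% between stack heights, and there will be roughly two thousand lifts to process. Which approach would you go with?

I'd go with the top-down linked-segment model, run dynamically in 3D, with L5/S1 moment as the primary outcome and compression from a simple muscle model as secondary. It keeps working when masons step off the plates, and two thousand lifts can be batched without depending on the licence. Each mason is their own control, so bias common to both heights cancels, and a 10 to 15% difference should be detectable with eighteen people and that many repeats.

Its weak point is the hand load, so put your effort there. Weigh the blocks, track them and apply their weight and inertia while they're fully in the hands. Load transfers gradually at pickup and placement, so switching the full weight on and off can inflate and mistime peaks in any of the three models. That error may vary with stack height and rival your expected effect. I'd spend the money on reusable marker clusters, a load cell platform under the supply stack, and covers to keep grit off the plates. Real blocks have no handles to instrument, so get the vertical hand force at pickup by subtracting what the stack still supports. Pressing or tapping a block into mortar adds unmeasured force, so treat bedding as a separate phase and placement peaks as provisional.

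On lifts with both feet cleanly on the plates, calculate the moment bottom-up too. Agreement within about 10% at the peak is reassuring, but what matters most is that the discrepancy doesn't change with stack height. Evidence on the transfer error is mixed and may not carry over to twisting lifts, so also compare pickup peaks with and without the platform forces at each height. Pilot this on two masons before freezing the plan.

AnyBody would be the better choice if shear or individual muscle forces were central, and it can predict ground reactions when they step off. However, it adds processing time and largely misses co-contraction. An EMG-assisted model earns its keep if stack height changes co-contraction, but needs individual calibration and electrodes that survive sweaty work. I'd record the EMG anyway and have your postdoc model a subset, perhaps five lifts per mason per height, to test whether the conclusion holds.

Counterbalance stack order, keep the wall identical and use a mixed model accounting for mason and wall course. Define cumulative load now as the moment integral per block laid, reporting cycle time alongside. Also separate pickup from placement peaks, because laying the low courses may dominate and hide a real benefit at the stack.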